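Proton NMR of fecal extracts is meant to tell us how much of each metabolite is present, from the area of its peak. But the peaks can sit on a broad, variable hump, probably from leftover large molecules. Integrate the window and you count the hump as metabolite.

Plant physiologists meet something similar in frozen leaves. They read photosystem I by its far-red fluorescence, but photosystem II's emission trails into that band, inflating the apparent energy transfer between them. Each measurement gives one source the credit for two.

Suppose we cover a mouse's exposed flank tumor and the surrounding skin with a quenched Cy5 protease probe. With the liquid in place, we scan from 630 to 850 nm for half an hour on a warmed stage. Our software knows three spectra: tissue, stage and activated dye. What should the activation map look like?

Notice that the starting material stays in view, and a fit can only divide light among the sources it has been offered. Quenched probe glows faintly. Like the hump, it varies in amount, and like the tail, it overlaps our band. So expect skin to look falsely active and the tumor to stand out less than it should.

What no analogy could tell you is that intact probe can emit a shifted spectrum, as at least one Cy5 probe does. Make it a fourth component. Take its reference from skin immediately after application, and the activated reference from tumor at peak activation, subtracting autofluorescence from both. Check that their shapes differ beyond replicate scatter, then unmix again. The glow on skin should move into the intact channel while the tumor's activated signal climbs.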